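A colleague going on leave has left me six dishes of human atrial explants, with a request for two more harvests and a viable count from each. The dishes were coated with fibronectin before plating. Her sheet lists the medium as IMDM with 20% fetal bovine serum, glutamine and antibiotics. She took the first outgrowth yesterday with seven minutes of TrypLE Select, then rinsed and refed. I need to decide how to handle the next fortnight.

I should carry on with her routine of harvesting, rinsing and refeeding. Repeated collection can run into trouble in serum-free cultures, where TrypLE probably strips the fibronectin and the medium may offer no substitute. Emerging cells then struggle to attach, which is the reason for reapplying 10 µg/mL fibronectin after each harvest in those cultures. These dishes get 20% serum, so every feed brings new attachment proteins, and a separate coating step is unlikely to add anything.

When the outgrowth nears confluence, in roughly a week, I will take off the medium and wash with saline lacking calcium and magnesium. I will use 1× TrypLE Select at 37°C just until the cells release, for no more than about eight minutes. Then I will dilute, collect and count them, rinse without disturbing the explants, and add the same medium.

I will make the usual microscope checks for spreading and outward growth, and record each dish's viable count at both harvests. All I need to confirm today is that we have enough medium and enzyme.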